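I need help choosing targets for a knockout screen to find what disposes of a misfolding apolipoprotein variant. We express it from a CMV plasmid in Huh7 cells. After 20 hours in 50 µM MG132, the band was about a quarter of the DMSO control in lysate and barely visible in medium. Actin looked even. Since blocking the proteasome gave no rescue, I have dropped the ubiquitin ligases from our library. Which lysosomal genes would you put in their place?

Keep the ligases for now, because that blot has not excluded the proteasome. A harsh MG132 treatment can lower the transcript despite a constitutive promoter, and protein then drops inside and outside the cell even if its degradation is blocked. Long-lived actin would not reveal this. The effect is thinly documented and varies between systems, so settle it before ordering guides.

1. Repeat your treatment and measure transgene mRNA by RT-qPCR. Digest plasmid with DNase, include reactions lacking reverse transcriptase, and verify reference stability at equal RNA input. The fold change is 2^(−ΔΔCt). If message falls along with protein, set the original result aside as inconclusive.
2. Blot the insoluble pellet too, since the variant may have aggregated.
3. Try 1–10 µM for 2–8 hours, seeking the gentlest exposure that raises polyubiquitin while leaving message and viability intact.
4. Under that exposure, follow the variant through a short chase, counting cells and medium together. Repeat with epoxomicin.

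If both inhibitors slow its loss, ligases belong in the library. If neither does, testing lysosomal disposal becomes a sensible next step.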